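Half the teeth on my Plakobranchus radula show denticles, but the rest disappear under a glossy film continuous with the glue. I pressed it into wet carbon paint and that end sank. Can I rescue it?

Possibly, since carbon paint can often be softened. Image the exposed teeth first, though. A few clean, side-on teeth may be all you need for shape and denticles, and lifting the ribbon could break it.

If you need the buried end:

- Check the paint's label and use its thinner, commonly isopropanol or acetone for solvent-based paints. Try warm water for water-based ones, although some resist it once dry.
- Soak the area until the ribbon floats free or lifts with a fine needle. Don't pull on it.
- Pass it through two or three fresh baths in glass, pipetting gently or stroking with an eyelash. Avoid sonication, which can scatter the teeth.
- Check under a compound microscope, then remount and coat it.

If it's already sputter coated, the film may come away less cleanly. Should it stay put, use the exposed teeth, report any incomplete count as a minimum, and prepare another specimen if you have one.

For remounting, arrange the radula on its side in a water droplet on a coverslip fragment and let it dry in place, or lay it on a carbon tab without pressing. Wet paint wicks between teeth, so keep it for grounding the edge of the glass.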